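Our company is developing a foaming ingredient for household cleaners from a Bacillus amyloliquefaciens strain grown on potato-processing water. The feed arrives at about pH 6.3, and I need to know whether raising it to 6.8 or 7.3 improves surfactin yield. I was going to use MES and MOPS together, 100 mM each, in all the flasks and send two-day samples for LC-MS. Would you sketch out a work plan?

Drop the MES and keep the 100 mM MOPS. A common blend looks fair, but it could inhibit every culture and make a useful feedstock seem worthless. In B. subtilis, that much MES can take away most of the surfactin and mycosubtilin yield, a heavy price for slightly steadier pH. I cannot say that blends or your species behave alike, so compare MOPS with and without MES at 6.3 if you want to find out.

Prepare the three pH treatments at growth temperature, in triplicate, alongside unbuffered feed. Watch the lowest closely. Capacity equals 2.303 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(7.2 − pH)). That gives only about 23 mM per pH unit at 6.3.

Replace the single harvest with measurements of pH, biomass and individual lipopeptides every 12 hours until at least hour 72. Much of the surfactin may come after day two, while companion products can peak and recede, as mycosubtilin can. Judge each treatment at its own best harvest before deciding whether neutralizing the feed pays.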